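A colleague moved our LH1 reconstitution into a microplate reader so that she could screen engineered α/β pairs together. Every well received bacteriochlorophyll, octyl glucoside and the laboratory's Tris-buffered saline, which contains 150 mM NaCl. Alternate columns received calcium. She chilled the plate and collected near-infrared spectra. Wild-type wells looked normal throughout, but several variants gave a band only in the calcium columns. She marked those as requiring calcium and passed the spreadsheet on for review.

Screening in a stock buffer and validating it with wild type is customary, but wild type withstands salt that fragile variants may not. Their calcium-free assembly can vanish around 0.06 M ionic strength, and this saline exceeds 0.15 M. Reading a plate instead of a cuvette does not change that.

She should rerun the screen near 0.02 M, calculating I = ½Σcz² from every ion's molarity and charge, including any chelator. A suitable buffer is 4.35 g Tris base plus 2.21 g Tris hydrochloride per litre, with no salt or back-titration. Phosphate would keep ionic strength high and precipitate calcium.

For each matched pair, she should find the best B820 signal while lowering detergent from 0.9% to about 0.64%. She then needs untreated wells, 5 mM CaCl₂ wells and 15 mM NaCl control wells, all chilled to 4 °C and scored against free pigment.

Extra rows with rising NaCl will test the threshold, which is poorly established. The spreadsheet should list fold enhancement or "none detected without calcium", alongside ionic strength.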